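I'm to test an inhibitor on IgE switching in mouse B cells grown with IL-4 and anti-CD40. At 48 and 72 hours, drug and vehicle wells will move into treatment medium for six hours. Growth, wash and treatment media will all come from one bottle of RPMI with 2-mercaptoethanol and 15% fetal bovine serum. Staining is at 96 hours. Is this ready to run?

The medium changes make me pause, because delivering a compound can cut off something that cells depend on, and the compound takes the blame. Worm plates heavily dosed with auxin from ethanol stocks grow less bacterial food, for unknown reasons, so hunger can pass for a treatment effect.

My equivalent would be losing serum's glucocorticoids. Two six-hour spells without them lower IgE while largely sparing IgG1. But that requires the serum to go, and every liquid in this culture contains the same lot at 15%. The supply is never interrupted.

I have no steroid to replace. I'll run the plan as written and compare drug with vehicle at 96 hours.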